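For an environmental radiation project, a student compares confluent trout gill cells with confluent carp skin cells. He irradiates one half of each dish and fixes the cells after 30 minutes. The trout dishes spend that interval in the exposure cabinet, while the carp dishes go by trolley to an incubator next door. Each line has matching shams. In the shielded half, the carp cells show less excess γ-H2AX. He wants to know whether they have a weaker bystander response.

**1. Can he attribute the difference to the cell lines?**

He cannot yet, because only the carp dishes travelled. Moving a partly irradiated culture can reduce damage even millimetres beyond the exposed area. The carp shams account for any damage caused by the ride itself, but contain no radiation signal for the ride to weaken.

**2. Shouldn't a shaken dish spread the signal better?**

That would be reasonable if messengers simply diffused from the irradiated half. However, responding cells seem to become sources themselves, releasing substances such as ATP into a thin, quiet layer of medium. Shaking probably thins out these substances, leaving less to trigger the next cells.

**3. How can he make a fair comparison?**

He should leave both lines motionless at their culture temperature, with no medium change, from exposure to fixation. Within a preset distance band, he should compare their percentages of positive nuclei after sham subtraction. The movement effect has little evidence behind it and may not apply to fish cells, so he should add trolley groups with their own shams and identical timing. Stationary excess minus trolley excess then gives each line's handling bias.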